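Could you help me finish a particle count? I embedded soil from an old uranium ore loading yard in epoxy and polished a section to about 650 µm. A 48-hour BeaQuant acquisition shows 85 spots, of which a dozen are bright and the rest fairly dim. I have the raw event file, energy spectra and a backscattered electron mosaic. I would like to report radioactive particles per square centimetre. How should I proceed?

The usual approach is to count everything above background, but that can include nonradioactive spots. Above roughly 100 µm thickness, surface air pockets can mimic dim particles. They move with the section, and spectra cannot reliably identify them, so use your timestamps.

1. Split the whole run, including its first hours, into 25 equal bins. For all 85 spots, plot the fraction of counts per bin.
2. Read each shape. Uranium particles are steady. Pockets tend to rise for about 4–10 hours and then flatten, while dust and electronic artifacts fade. Artifacts can also be erratic, and these timings come from limited experience.
3. Calculate χ² = Σ(n − m)²/m, where n is each raw bin count and m is their mean, merging bins until m exceeds five. Use one fewer degree of freedom than bins. Flat profiles with few counts remain unresolved.
4. Overlay your mosaic. A rising signal over a void strongly suggests an artifact.
5. Check steady spots by elemental mapping, although a missing match does not disprove them.

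Report steady, probably false and unresolved spots per area separately, with the thickness. Uranium alphas sample only about the top 20 µm.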